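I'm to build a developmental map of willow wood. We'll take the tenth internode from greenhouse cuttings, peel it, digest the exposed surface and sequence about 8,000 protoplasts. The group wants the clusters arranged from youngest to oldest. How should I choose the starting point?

Cambial markers are tempting, but I'd be borrowing them for a different mixture of cells, where other types may express them too. The mouse G42 reporter picks out fast-firing neurons in one brain region and slower ones in another.

Peeling should take away most cambial initials. Poplar rays also express WOX4, PXY and PIN1, so my highest scorer could be an endpoint, and I'd draw that lineage backward. Labs' results are mixed, so for willow this is a suspicion to test.

I'll identify endpoints before choosing any root. A few in situs won't do, since rays also pass near the cambium. I'll microdissect rays, vessels and fibers from that internode, in triplicate, and name clusters where whole-transcriptome correlation and shared upregulated genes agree. Then I'll seek origins among the remainder.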